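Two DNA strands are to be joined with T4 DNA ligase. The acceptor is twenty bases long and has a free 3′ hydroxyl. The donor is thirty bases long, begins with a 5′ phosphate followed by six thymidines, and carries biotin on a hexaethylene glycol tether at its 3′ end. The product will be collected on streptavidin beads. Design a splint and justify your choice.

Model answer. A complementary splint will contain six adenines, and the substrate contains a flexible tether, which recalls a known difficulty. When a tether must bridge a stiff, unpaired stretch longer than its reach, the ends rarely meet. Six unpaired adenines opposite hexaethylene glycol ligate very badly, probably because they stack instead of looping out.

That requires the tether to lie across the splint. Here it dangles thirty bases from the junction, and the adenines all pair with the donor's thymidines. The junction is an ordinary nick, so limits on spacer length and composition do not apply.

Make a fully complementary splint covering about twelve bases on each side, adenines included. Anneal it in slight excess, and ligate in standard buffer for an hour at room temperature.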